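A thousand bases on either side: that is how much neighbouring DNA customarily accompanies each gene used to train a gene finder. It sounds neutral. Yet it can cost the program SNAP considerable accuracy while leaving its competitor, GlimmerHMM, unharmed. The reason is unknown.

Chemists have a convention too, shrinking simulated charges by a fixed factor. Magnesium then binds acceptably, but calcium can bind too feebly, probably because real calcium holds on to more charge. In both fields, an apparently even-handed choice burdens one competitor.

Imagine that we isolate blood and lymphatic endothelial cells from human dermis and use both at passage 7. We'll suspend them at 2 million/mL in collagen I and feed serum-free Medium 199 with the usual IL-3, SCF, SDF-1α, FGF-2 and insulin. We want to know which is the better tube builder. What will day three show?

Once more, two different competitors face one convention, and the one farther from its best conditions will be marked down. The medium is our flank length or charge factor. It was worked out for blood endothelium, so the lymphatic cells stand where SNAP and calcium stood. They will give mostly cords, with few lumens, that seem to dismantle themselves. We might decide they cannot build tubes without VEGF-C.

They can, although you couldn't deduce the recipe from our examples, where changing a number sufficed. It takes drugs aimed at suspected contractility and regression. Immediately after polymerization, feed the five factors together with 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and repeat at 48 hours. Keep factors-only gels alongside, and expect the treated lymphatic cells to form branching networks with open lumens between 48 and 72 hours.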